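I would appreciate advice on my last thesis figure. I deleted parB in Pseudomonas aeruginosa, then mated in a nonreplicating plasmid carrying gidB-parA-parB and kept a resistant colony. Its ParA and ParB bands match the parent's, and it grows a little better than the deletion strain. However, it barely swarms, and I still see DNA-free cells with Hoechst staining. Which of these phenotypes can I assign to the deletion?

Such data can arise because one crossover leaves the vector and a duplicated region in the chromosome. Segregation and motility may then stay defective despite normal bands, possibly through subtle imbalance. The evidence covers only one null allele, so test yours before ruling out any phenotype.

Use a sacB construct, select the second crossover, and confirm by PCR and sequencing that vector, duplication and deletion are gone. Under matched conditions, compare this revertant with your three strains, scoring growth, swimming, swarming and at least 5,000 cells each. Whatever recovers maps to the replaced region.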